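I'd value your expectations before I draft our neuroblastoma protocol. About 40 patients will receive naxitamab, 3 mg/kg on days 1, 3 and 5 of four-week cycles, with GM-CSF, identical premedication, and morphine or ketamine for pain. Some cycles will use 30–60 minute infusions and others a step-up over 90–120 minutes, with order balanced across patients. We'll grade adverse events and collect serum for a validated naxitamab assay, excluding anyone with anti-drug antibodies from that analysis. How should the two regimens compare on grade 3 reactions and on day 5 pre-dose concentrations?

I start from the fact that naxitamab's acute pain and hypotension arise as it binds GD2, including on peripheral nerves, and activates complement and other effectors. A slow start should soften that onset. Its terminal half-life, however, is about eight days, so an extra hour of infusion should hardly affect later exposure.

If this comparison misled me despite balanced order and identical premedication, I would look first at how reactions were graded. Grade depends partly on the treatment given, and staff who know the regimen may use fluids, opioids or pauses differently. A slower infusion could also push reactions beyond a short observation window. To create a large apparent benefit, though, these effects would have to reclassify or miss a substantial share of severe events. That seems unlikely for conspicuous hypotension or bronchospasm in closely monitored patients, although pain scores are more vulnerable. I would specify common rescue criteria and the same observation period after the infusion ends.

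My other thought is that a validated assay can't tell me whether the full dose went in. If standard infusions were often abandoned, their troughs would be lower. A 20% difference would need roughly a fifth of the drug to go undelivered on average, whereas most reactions are managed by pausing and resuming. Recording delivered doses and actual times will cover this. As for timing itself, an hour's shift in a roughly 48-hour interval should change the concentration by only a percent or two, even allowing for distribution.

I therefore expect fewer grade 3 reactions with the step-up regimen, particularly hypotension and other acute infusion reactions, although pain will remain common and the first infusion will still tend to be the hardest. Day 5 pre-dose concentrations should be essentially the same, with a within-patient ratio near 1. I would draft the protocol around better tolerability with preserved exposure.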